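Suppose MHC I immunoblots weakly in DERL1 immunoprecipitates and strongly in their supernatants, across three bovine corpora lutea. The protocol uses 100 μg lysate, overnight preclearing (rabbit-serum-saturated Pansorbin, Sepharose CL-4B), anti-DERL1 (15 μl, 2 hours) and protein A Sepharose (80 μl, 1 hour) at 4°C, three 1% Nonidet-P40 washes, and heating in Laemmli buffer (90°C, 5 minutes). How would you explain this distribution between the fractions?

Start with where the two proteins live. DERL1 is an ER membrane protein that helps dispose of misfolded proteins, including MHC I heavy chains that fail to assemble. That encounter is brief, because the chain is then extracted and degraded. Most MHC I is folded and at the cell surface or on its way there, so even a perfect DERL1 precipitation should leave most of it behind.

Could the procedure exaggerate the imbalance? Overnight preclearing and 1% Nonidet-P40 washes can let weak membrane complexes dissociate, and the antibody may not capture all the DERL1. However, these losses would reverse the interpretation only if most MHC I had originally been bound, which is implausible given its location. They mainly stop you treating the band ratio as an exact bound fraction.

The weak band itself deserves more care, since a little background could account for it. Rabbit IgG heavy chain released in reducing Laemmli buffer runs near 50 kDa, close to MHC I at roughly 44 kDa, and some MHC I could stick to the beads. The two sizes are usually distinguishable, though, and your preclearing and three detergent washes work against nonspecific carryover. A nonimmune IgG precipitation and an antibody-only lane would check both possibilities.

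The likeliest explanation is that a small pool of luteal MHC I associates with DERL1, directly or within a larger complex, while the bulk is unassociated and stays in the supernatant. That fits transient handling during ER quality control, although co-precipitation alone does not show that this MHC I is being degraded. Before putting a number on the pool, blot both fractions for DERL1 and correct for the proportion of each that you loaded.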